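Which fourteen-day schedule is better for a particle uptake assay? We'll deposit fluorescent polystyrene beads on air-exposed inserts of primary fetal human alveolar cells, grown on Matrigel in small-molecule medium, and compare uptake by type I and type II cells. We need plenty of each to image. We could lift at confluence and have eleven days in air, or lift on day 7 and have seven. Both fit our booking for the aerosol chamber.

Best answer. You are dividing a fixed period between producing cells and maturing them. If those stages want different environments, extra maturation is paid for in cell numbers, and the cost falls on whichever population forms last.

In your cultures that is the type II population. Type I-like cells cover the membrane in about three days, and type II cells then collect on top, possibly using the sheet as a niche. Even in submerged culture they reach only about a tenth of the total. Lifting at confluence leaves fewer, so you would weaken the side of your comparison that is already harder to sample.

Take the second schedule. Type II cells accumulate better under liquid, so keep both chambers filled for seven days, then give seven days of air to mature junctions and surfactant production. If the booking can move, submerge for fourteen days and deposit the beads on days 21–28. Assign cells with HTII-280 and HTI-56, since surfactant protein staining can greatly overcount type II cells in these immature cultures.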